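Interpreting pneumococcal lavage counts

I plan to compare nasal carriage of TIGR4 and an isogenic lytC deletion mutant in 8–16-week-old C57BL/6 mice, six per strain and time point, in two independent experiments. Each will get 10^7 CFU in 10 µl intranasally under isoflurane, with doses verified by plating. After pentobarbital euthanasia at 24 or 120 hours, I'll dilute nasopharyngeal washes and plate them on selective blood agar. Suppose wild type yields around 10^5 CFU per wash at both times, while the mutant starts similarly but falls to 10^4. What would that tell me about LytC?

A nasopharyngeal wash recovers a fraction of the bacteria living on the mucosa, and selective plating counts the viable pneumococci while suppressing the resident flora. A 10 µl inoculum stays largely in the upper airway, and most of the dose is lost early. The 24-hour count therefore mainly reflects establishment, while the 120-hour count reflects the balance of growth and clearance afterwards.

One thing to weigh with a cell wall hydrolase mutant is that a chain of cells gives only one colony, so longer chains could lower CFU without lowering bacterial numbers. To explain your result, the mutant's chains would have to become roughly ten times longer than wild type's, and only after the first day. Daughter cell separation depends mainly on LytB, and a built-in difference in plating or recovery should also show at 24 hours, when your counts match. Chaining is therefore an unlikely explanation.

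Your result would indicate that LytC helps TIGR4 persist in the mouse nasopharynx. The mutant establishes itself about as well as wild type, but by day five its burden is about tenfold lower, while wild type holds steady. Verified doses and similar early counts make unequal inoculation an implausible cause. LytC is not essential for carriage over this period, since the mutant is still present at about 10^4 CFU.

Compare log-transformed counts with each mouse as one observation, including experiment as a block, and test the strain-by-time interaction. Carriage varies between animals, but a tenfold difference seen in both experiments would be convincing with these group sizes.

The counts leave open whether LytC acts through sustained attachment, growth or resistance to host clearance. You could report that deleting lytC leaves initial colonisation intact but reduces carriage about tenfold by 120 hours.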